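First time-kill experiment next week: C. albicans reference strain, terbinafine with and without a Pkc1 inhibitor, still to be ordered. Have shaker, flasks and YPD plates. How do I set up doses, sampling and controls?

I'd use staurosporine as the inhibitor, and run vehicle, terbinafine, inhibitor and the combination for 48 hours, on three separate days. Terbinafine is usually fungistatic against C. albicans, so you're asking whether the inhibitor makes it kill.

1. Order staurosporine now. Cercosporamide is more selective, but can give a false negative with terbinafine, possibly by inactivating it. Staurosporine hits many kinases, so you'd need a pkc1 mutant to firmly credit Pkc1.
2. Measure both MICs in your assay medium, ideally with a small checkerboard, trying staurosporine in twofold steps from about 5 to 1,000 ng/mL. Better growth with the pair than with terbinafine alone warns of interference. RPMI with MOPS at pH 7 and 35°C is standard. YPD at 30°C is easier for a first mechanistic experiment, because cells stay as yeast and clump less.
3. Use terbinafine at one and four times its MIC, each with and without inhibitor at the highest dose that alone preserves about 90% of growth, or the best checkerboard dose. With vehicle and inhibitor alone, that's six flasks. Calculate how much inhibitor you need before ordering, since flasks get expensive. Match DMSO at 1% or less, and watch for terbinafine precipitation.
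4. Add uninoculated medium as a sterility check and amphotericin B at four times its MIC as a killing control.
5. Dilute an overnight culture to about 100,000 cells/mL, using 10 mL per 50 mL flask, and shake at 200 rpm. If inhibitor is scarce, use 2 to 3 mL in culture tubes.
6. Sample at 0, 4, 8, 24 and 48 hours. Vortex well, dilute tenfold serially in PBS and spread 100 µL of three dilutions on YPD, going down to a millionfold for grown controls. Count plates with 30 to 300 colonies after 48 hours at 30°C. Plating undiluted culture gives a detection limit of 10 CFU/mL.
7. Check drug carryover by plating about 100 cells with and without 100 µL of your strongest combination. If counts drop, wash samples before plating.

Plot log CFU/mL against time. Synergy conventionally means at least two logs fewer survivors than with the better single agent, and fungicidal means at least three logs below the starting count.

If the inhibitor arrives late, run terbinafine alone to learn which dilutions to plate. Budget about 120 plates per full run.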